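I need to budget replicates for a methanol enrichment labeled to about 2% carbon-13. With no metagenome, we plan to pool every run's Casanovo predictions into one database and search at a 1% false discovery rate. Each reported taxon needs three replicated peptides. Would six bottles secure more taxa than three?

Label can defeat de novo sequencing, but 2% is within its working range.

What bothers me is that each added run supplies more candidates, while a spectrum still accepts only one. Competitors for a limited slot make the intended occupant read low. In DNA-break staining, natural nucleotides probably beat fluorescent ones onto broken ends, leaving some breaks invisible.

My equivalents are wrong same-mass predictions that outscore real peptides and pass decoy control. They could push a taxon below three peptides, and I'd blame too few bottles.

So I must settle the database first, since discarding false matches afterward won't bring the true ones back. I'll run three bottles, retain predictions above 0.99, and search with cleavage off. Then I'll search afresh at several cutoffs, maximizing labeled peptides that occur in two or more samples and match plausible organisms. Stricter filtering can produce a net gain, so only those counts should decide whether I need six.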